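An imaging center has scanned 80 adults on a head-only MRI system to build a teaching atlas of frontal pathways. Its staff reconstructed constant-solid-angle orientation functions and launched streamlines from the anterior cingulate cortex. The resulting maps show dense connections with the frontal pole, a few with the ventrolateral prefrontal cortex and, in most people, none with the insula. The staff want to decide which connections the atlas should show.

**1. Should the atlas omit the insular connection?**

These maps do not justify omitting it. Macaque tracing supports the route, but in humans it must cross the cingulum, forceps minor and anterior thalamic radiation. Their front-to-back signal can overwhelm the lateral signal and carry streamlines away, even under probabilistic, anatomically constrained tracking. The staff should check that this orientation dominates the intervening white matter. If it does, reweighting is appropriate.

**2. How can they recover the route?**

They first outline the crossing on a template. In the coronal plane through the front tip of the cingulate sulcus, a horizontal line joins the top of the orbitofrontal cortex to the cingulate surface. They raise a square on that line, extend it equally forward and backward into a cube, and retain its white matter, avoiding poorly registered edges.

Next they bring everyone's voxels and orientations into correspondence and read amplitudes along a few hundred common directions. The decisive step is to divide each amplitude by the standard deviation across people for that voxel and direction: F′ = F/SD. Applied within the region in each native space, this promotes small, reproducible signals.

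Two untested precautions are to set a minimum SD and rescale each voxel to its original total amplitude. MRtrix users then refit spherical harmonics. Finally, they rerun tracking with the same constraints and settings, probabilistically for densities and deterministically for trajectories, since probabilistic streamlines often end prematurely beside the extreme capsule.

**3. What would make the result credible?**

Orientation probability should move toward the medial–lateral axis, and paths should agree with tracer anatomy. Increases should center on the insula and ventrolateral cortex, perhaps with some dorsolaterally. Equal increases everywhere suggest simple flattening. Findings should survive changing the minimum SD and splitting the sample. The atlas should show both reconstructions, because the method has no human ground truth and is untested with multi-tissue deconvolution or higher b-values.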